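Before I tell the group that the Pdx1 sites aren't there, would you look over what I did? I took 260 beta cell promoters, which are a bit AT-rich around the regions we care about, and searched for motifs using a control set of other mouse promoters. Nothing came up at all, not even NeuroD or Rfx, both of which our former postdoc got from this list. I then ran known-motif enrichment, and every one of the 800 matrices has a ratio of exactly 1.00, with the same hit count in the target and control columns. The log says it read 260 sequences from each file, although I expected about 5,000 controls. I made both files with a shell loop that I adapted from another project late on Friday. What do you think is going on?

Your control file is almost certainly a copy of your targets, or the same file was passed twice. That explains the 260 sequences, the identical counts and the empty search, so don't tell the group yet. Pdx1 hasn't been tested.

Run cmp on the two FASTA files named in the log, and count their records with grep -c '^>'.

- If they match, look in the loop for a hard-coded input or a leftover variable that feeds the target list into both passes. Also check that the control list itself wasn't overwritten.
- If the real control file has about 5,000 records, the mistake is in the search command's background argument.

Rebuild the controls by hand, using the same genome build and promoter window and excluding your 260 genes. Match them to the targets for GC content and ideally CpG island status, because Pdx1's short AT-rich motif can look enriched from base composition alone. For de novo discovery, also run against unmatched mouse promoters, since an AT-rich background can hide a real AT-rich motif. Test any extra candidates against the matched controls before trusting them.

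On the rerun, confirm that the log shows 260 and about 5,000, and use NeuroD and Rfx as positive controls. If they are still missing, compare your window and settings with the postdoc's. If they return without Pdx1, check your genes against published mouse islet Pdx1 ChIP-seq peaks before concluding anything, since much of its binding is at distal enhancers.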